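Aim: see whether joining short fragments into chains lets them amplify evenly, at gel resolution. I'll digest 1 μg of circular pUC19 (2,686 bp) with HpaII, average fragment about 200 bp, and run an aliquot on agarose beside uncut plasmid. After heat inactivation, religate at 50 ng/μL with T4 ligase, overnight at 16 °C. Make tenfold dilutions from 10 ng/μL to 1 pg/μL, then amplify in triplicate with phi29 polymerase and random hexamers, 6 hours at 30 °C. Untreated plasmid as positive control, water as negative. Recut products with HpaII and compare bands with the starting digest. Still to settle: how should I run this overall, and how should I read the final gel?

Let's follow one fragment. HpaII leaves it with phosphorylated CG overhangs, and once the enzyme is inactivated it can join any neighbour. At 50 ng/μL it is surrounded by roughly 0.4 μM fragments, so it usually meets another before its own ends meet. Overnight it becomes part of a mixed chain or larger circle, with a HpaII site restored at every junction. Dilution can't undo those bonds, and even 1 pg holds roughly 300,000 copies of each fragment. Phi29 then copies it along with its neighbours.

Some fragments of a few hundred base pairs will close on themselves and amplify by rolling circle. They could brighten particular bands, especially at low input, but they should be a minority at this ligation concentration, competing with long templates that also amplify well.

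Could an intact plasmid slip through and fake success? It would have to escape cutting at about a dozen sites. After a thorough digest such survivors should be very rare, and they would need an enormous advantage over abundant ligated DNA to dominate. We can check by amplifying unligated digest at the same dilutions, which also shows whether joining helped.

So I'd run it as planned with that comparison added. We should confirm that ligation shifts the DNA upward, use fresh dilutions in low-binding tubes, inactivate phi29, recut completely and load equal masses on 2.5–3% agarose. I expect the religated samples to reproduce the starting pattern, as the plasmid control should, with the unligated digest amplifying poorly or unevenly. We compare relative intensities with the starting digest, remembering that short bands are naturally fainter and the smallest may be invisible. Missing or disproportionate bands would indicate bias, while product in the water control is usually background unless it recuts into the pUC19 pattern. Matching patterns mean even amplification at gel resolution, down to the lowest input that retains them.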